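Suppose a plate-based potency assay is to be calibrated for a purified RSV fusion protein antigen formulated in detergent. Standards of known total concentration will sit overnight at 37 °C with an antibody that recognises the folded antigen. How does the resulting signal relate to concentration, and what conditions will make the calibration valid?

In the linear range, the background-corrected signal is S = kCf, where k is the assay response, C is total concentration and f is the fraction still able to bind. Calibration assumes f = 1. If half the standard unfolds, the slope halves, and an intact sample would read twice its true potency.

For simple reversible unfolding, f = 1/(1 + K), where K is the ratio of unfolded to folded protein. At the melting midpoint K = 1, so half is already lost. The incubation must therefore sit below the beginning of the transition.

A published midpoint cannot locate that beginning in your formulation. A scaffolded ancestral SARS-CoV-2 receptor-binding domain melts around 37 °C in 0.75% CHAPS despite a reported 49 °C, for reasons still unsettled. That is grounds for testing the RSV antigen, particularly as laboratories disagree on which way detergents move melting points.

Split one batch into formulation with and without detergent, and follow tryptophan fluorescence from 20 to 95 °C in one run. Calibrate below the formulated antigen's onset, at a temperature where incubated standard binds as well as a −70 °C reference.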